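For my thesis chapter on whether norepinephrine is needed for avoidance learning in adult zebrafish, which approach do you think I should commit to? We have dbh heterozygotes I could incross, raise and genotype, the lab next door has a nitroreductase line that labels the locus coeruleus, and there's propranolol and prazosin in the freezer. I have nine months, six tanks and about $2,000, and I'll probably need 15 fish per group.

I'd commit to the dbh incross and set it up this week, using the drugs as a second line of evidence while the fish grow. The mutants test most directly whether norepinephrine is needed, and they'll be adults by month four, leaving time to test and write.

Genotype about 150 larvae by tail biopsy at three days, then raise about 30 mutants and 30 wild-type siblings in two tanks each at matched density. That saves space, leaves spares, and avoids anesthetizing adult mutants, which often die after the routine 0.16 mg/ml tricaine. If you do clip adults, use 0.08 mg/ml for every fish that could be a mutant, and since the margin is uncertain, check the first few the next morning before doing the rest. Genotyping should cost a few hundred dollars, leaving enough for a homemade shuttle box and camera.

Use the other two tanks for wild-type adults and get the assay working now, since unreliable learning in controls is your biggest risk. A light cue followed by mild shock, at about 30 trials a day for three to five days, is a reasonable start. Score blind, and measure baseline swimming and shock escape, because lower activity or altered responsiveness could look like poor learning. Pilot a few mutants first to check that they tolerate the procedure.

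Once controls learn, compare vehicle with propranolol plus prazosin, piloting bath doses of roughly 1 to 10 micromolar for 30 to 60 minutes and choosing one that leaves swimming normal. Acute blockade helps address the mutants' main weakness, which is that they lack both norepinephrine and epinephrine throughout the body for life. If you have fewer than about 20 healthy mutants at month three, or they fail the pilot, make the drugs the core of the chapter, testing each separately and dosing before or after training to separate acquisition from consolidation.

I'd choose the nitroreductase line only if your question is really about the locus coeruleus. It spares other noradrenergic neurons, and validating adult ablation with histology and metronidazole controls would eat up your time and tanks.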